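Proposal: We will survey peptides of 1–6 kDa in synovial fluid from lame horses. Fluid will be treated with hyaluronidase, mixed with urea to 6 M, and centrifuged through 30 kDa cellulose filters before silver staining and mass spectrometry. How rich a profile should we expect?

Review: This assumes that whatever is smaller than a filter's rating gets through. Yet things can be detained by sticking as well as by size. Seawater cartridges remove bacteria far below their rating, probably by catching them among the fibres.

Your peptides could similarly stay with the membrane or the joint proteins above it, making the fluid seem simpler than it is.

I would suspect a thin profile. Wound fluid filtered in urea alone gives one, and adding 0.05% RapiGest or 0.1% trifluoroacetic acid first increases both bands and identifications, probably by reducing binding. That needs checking in synovial fluid. Split one sample among plain urea and the two additives, incubate for 30 minutes, filter, and count unique peptides. An increase would show that extraction was limiting. Do this before interpreting any sparse urea-only gel.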